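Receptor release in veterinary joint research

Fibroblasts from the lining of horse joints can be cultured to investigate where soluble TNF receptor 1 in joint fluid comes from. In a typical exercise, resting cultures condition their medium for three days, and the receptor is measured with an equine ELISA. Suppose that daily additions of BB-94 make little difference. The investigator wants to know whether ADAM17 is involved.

The drug result cannot answer this question. Broad inhibitors such as BB-94 and GM6001 may leave most prolonged basal shedding in place even where ADAM17 is a substantial contributor. Support for this warning is limited, and its importance in horse cells must be checked by lasting depletion of the enzyme.

Design two independent shRNAs against equine ADAM17 and deliver them by lentivirus, with a non-targeting hairpin for comparison. Select the cells, let them recover, and condition fresh medium for 72 hours. Verify protein loss as collection begins and ends. Using at least three biological replicates and isolates from two animals, express the receptor per cell and calculate the fractional reduction as 1 − (knockdown ÷ non-targeting control).

A fall with both hairpins shows dependence on ADAM17, though not direct cleavage. Excluding a major role requires thorough depletion and a confidence interval that leaves no room for a meaningful fall.

For corroboration, compare overexpressed TIMP-3 with TIMP-1 and TIMP-2. Only TIMP-3 should inhibit ADAM17 effectively, but it has other targets and can trigger apoptosis, so measure caspase-3 too.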